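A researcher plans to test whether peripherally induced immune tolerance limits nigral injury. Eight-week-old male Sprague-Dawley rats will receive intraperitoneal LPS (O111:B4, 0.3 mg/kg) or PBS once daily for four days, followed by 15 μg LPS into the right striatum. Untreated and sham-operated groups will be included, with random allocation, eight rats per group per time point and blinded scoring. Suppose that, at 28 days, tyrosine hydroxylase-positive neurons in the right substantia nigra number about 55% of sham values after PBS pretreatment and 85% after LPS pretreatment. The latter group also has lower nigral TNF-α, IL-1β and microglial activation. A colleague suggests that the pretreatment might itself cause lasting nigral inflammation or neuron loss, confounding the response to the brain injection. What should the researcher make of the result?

The colleague's concern has a real basis, because systemic LPS can activate microglia, and large doses can produce persistent inflammation and delayed dopaminergic loss. Here, however, the doses are modest and repeated in a pattern that typically induces tolerance. Direction matters more than dose. If pretreatment killed neurons or left damaging inflammation, it would lower counts and raise inflammatory markers. The pretreated rats show the opposite, so any such injury would make the observed protection an underestimate. With counts at 85% of sham, there is also little room for a large pre-existing loss. Counting the left nigra, or adding a pretreatment-only group, would measure that small possible cost, but the comparison does not depend on it.

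A subtler possibility is that transient brain inflammation during pretreatment reprograms the microglia. That is plausible, but it would be a route to protection. It limits only the claim that the mechanism lies entirely in the periphery.

Tyrosine hydroxylase can also fall in surviving neurons, so some of the difference could reflect preserved expression. By 28 days, transient suppression is unlikely to explain the whole 30-point gap, and a Nissl or NeuN count would confirm survival.

The researcher should read the result as protection: LPS pretreatment reduced the loss of tyrosine hydroxylase-positive neurons from about 45% to 15%, preventing roughly two-thirds of it, while dampening nigral inflammation. This supports the hypothesis that peripherally induced tolerance limits nigral injury, and the proposed confound does not explain it away.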